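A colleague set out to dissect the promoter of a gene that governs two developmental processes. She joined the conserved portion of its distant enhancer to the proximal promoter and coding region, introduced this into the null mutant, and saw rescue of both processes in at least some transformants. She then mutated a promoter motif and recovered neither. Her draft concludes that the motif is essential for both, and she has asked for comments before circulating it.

The conclusion holds only for this construct so far. Seeing some rescue shows that the fragment can work, but it may have nothing to spare. In that state, removing even a modest promoter input can stop a process that would continue with more of the enhancer's surroundings present.

The most useful addition is a second pair of constructs, intact and mutated, with several kilobases of native sequence around the enhancer core. For all four constructs, she should report the fraction of transformants showing each process, alongside wild type. Pooling the processes would let strong rescue of one hide weak rescue of the other. Further mutations belong on the fragment that best restores both.

If one process survives the mutation on the longer fragment, the motif is dispensable for it in that context. If both still fail despite good control rescue, her interpretation gains support, although absolute necessity requires testing the endogenous site.

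How widely this length effect occurs is unknown, and no size suits every locus. The extra pair will check it for her gene.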